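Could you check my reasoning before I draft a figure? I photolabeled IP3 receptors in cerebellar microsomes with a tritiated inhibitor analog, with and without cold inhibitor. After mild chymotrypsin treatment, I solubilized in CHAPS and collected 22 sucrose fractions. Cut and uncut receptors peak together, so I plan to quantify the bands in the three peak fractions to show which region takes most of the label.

Hold the figure, because a cut receptor might lose a strongly labeled domain in CHAPS without visibly shifting. Run all 22 fractions and the pellet on gels, detecting tritium and protein. Identify every competable band by mass spectrometry, especially near the top, where receptor pieces could mingle with other inhibitor-binding proteins. Calculate shares from each receptor fragment's competable counts, corrected for loading and summed across the gradient. Also load a labeled digest of purified receptor directly. Labeled bands that your peak lacks would suggest loss, although purification itself can change the pattern.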